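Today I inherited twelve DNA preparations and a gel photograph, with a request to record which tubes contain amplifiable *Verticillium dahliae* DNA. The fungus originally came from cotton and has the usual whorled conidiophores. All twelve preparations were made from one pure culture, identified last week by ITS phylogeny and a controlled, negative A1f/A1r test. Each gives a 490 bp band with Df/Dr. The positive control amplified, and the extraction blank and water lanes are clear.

A hasty call from this band could put the name *V. dahliae* on *Gibellulopsis nigrescens*, which shares its hosts, looks similar and can amplify with Df/Dr. That risk arises when the band is used to name an unknown isolate, and it calls for ITS sequencing against trusted references.

My tubes, however, all come from one pure culture already identified that way, with *V. longisporum* excluded too. The PCR only has to show that the DNA amplifies. The controls behaved, so I will record all twelve as containing amplifiable *V. dahliae* DNA.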